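Reading hastily, I'd take a few dozen binder-free plaques to mean that a phage library holds no sugar-binding proteins. But each selection round may enrich them only modestly, possibly because they bind weakly, so rare ones remain hidden after the customary three rounds. My note: a stopping point suited to quick successes makes gradual ones look like failures.

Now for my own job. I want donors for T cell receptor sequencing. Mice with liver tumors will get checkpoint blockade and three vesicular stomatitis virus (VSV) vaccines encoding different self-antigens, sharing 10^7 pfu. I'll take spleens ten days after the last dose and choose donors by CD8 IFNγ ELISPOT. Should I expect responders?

My stopping point is inherited too, from the antiviral peak, and anything still accumulating could fall below detection. Self-reactive T cells are my rare binders, days are my rounds, and the ELISPOT is my plaque picking. I could find no donors among mice that would have served well. Unlike rounds, though, my wait can't be calculated from a known enrichment rate.

What is known, from just one antigen, is that a VSV-induced self-antigen response can rise from day 10 to day 30 instead of contracting, and at a pooled dose may show only at the later date. I'll choose donors at about day 30, against irrelevant-antigen vector controls treated and harvested alike. Any antigen still negative gets retested alone at full dose.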